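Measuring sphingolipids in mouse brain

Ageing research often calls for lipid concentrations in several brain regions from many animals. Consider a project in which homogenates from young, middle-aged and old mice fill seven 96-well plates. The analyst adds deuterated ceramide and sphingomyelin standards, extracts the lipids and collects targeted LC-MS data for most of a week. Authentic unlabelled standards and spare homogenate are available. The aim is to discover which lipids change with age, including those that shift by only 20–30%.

A run of this length calls for local calibration, in which each extract is quantified against standards injected at about the same time. Isotope labelling alone does not ensure a constant response ratio, particularly for sphingolipids. When the slope changes, the approximate consequence is:

reported concentration = true concentration × (current slope / slope used)

The error can rival the age effect being sought. Excellent linearity does not exclude it, and fitting all standards together does not remove it.

**Design.** Provide at least one complete calibration series for each plate, at regular intervals, and preferably a final series. Everything else depends on this provision. Randomise ages and regions throughout the sequence. Distribute roughly six quality controls (QCs) of pooled homogenate per plate, with a minimum of one every 20–30 samples.

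**Fitting.** Regress area ratio R on concentration C for each individual series, using R = a + bC and weights of 1/C. A discovery curve is acceptable when r² exceeds 0.99 and at least six standards fall within 25% of nominal. Regulated methods are stricter.

**Conversion.** Assign each sample and QC to the acceptable curve least distant in injection time on the same instrument. Calibrators in an analyte-free medium, such as 2% albumin, give C = (R − a)/b. Calibrators added to homogenate carry endogenous lipid in their intercept, so C = R/b applies, as long as blanks are negligible.

**Verification.** Graph slopes and QC concentrations against time, class by class, and compare the QC coefficient of variation (CV) under single-curve and local calibration. Corrected QCs should be free of trends and steps, with a CV no greater than 25%. Curves may be pooled only when slopes and QCs are both steady.

**Interpretation.** The relative difference between two single measurements has a standard deviation near √2 × CV, or about 21% at a CV of 15%. Modest differences between early and late extracts, if unsupported by nearby curves or stable, precise QCs, require interleaved replicates alongside a new curve.

Stable classes may need no adjustment. Local calibration has not been shown to beat QC-based smoothing such as LOESS, and the size and direction of drift must be determined for each run.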